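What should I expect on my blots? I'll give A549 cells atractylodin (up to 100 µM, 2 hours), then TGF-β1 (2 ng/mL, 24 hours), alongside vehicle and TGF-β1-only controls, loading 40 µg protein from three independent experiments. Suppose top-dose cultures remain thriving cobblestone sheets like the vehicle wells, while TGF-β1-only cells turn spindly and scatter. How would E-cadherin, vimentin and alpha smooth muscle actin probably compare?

I'm reading each band as the amount of that marker in 40 µg of protein from the surviving cells. Could toxicity imitate protection? Dying cells can degrade vimentin, but a large loss would need substantial injury, with rounding, detachment and probably E-cadherin loss too. Thriving cobblestone sheets resembling vehicle make that unlikely.

Could the cells keep their shape while still changing their markers? Partly, since morphology reflects protein organization as well as abundance. But if atractylodin weren't opposing the transition at all, I'd expect spindly, scattered cells with a TGF-β1-like blot. Preserved sheets favor real suppression, though it needn't be complete. A549 cells already express vimentin, so a remaining band wouldn't mean failure.

I therefore expect TGF-β1 alone to lower E-cadherin and raise vimentin and, probably more modestly, alpha smooth muscle actin relative to vehicle. With top-dose atractylodin, E-cadherin should be higher and both mesenchymal markers lower than with TGF-β1 alone, approaching vehicle levels, with lower doses probably in between. E-cadherin should give the clearest contrast, while alpha smooth muscle actin may be faint and change least at 24 hours.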